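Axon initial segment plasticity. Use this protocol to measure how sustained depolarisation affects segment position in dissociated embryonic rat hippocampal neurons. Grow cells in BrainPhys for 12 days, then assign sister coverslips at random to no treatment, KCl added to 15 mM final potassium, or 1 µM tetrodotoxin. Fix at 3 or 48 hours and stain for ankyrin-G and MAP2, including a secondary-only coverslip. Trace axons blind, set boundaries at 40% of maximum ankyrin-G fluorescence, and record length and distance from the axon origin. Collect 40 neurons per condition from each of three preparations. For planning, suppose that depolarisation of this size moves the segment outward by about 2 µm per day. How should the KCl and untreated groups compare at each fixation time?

Potassium-induced relocation of the initial segment is an assay developed in dissociated embryonic hippocampal neurons of about this age. It relies on an assembled ankyrin-G segment, a traceable axon and a membrane that depolarises enough to admit calcium. Twelve-day rat cultures have these properties. BrainPhys supports more spontaneous activity than traditional media, which could affect the starting position, but sister controls share that baseline, and raising potassium from about 4 to 15 mM still shifts its equilibrium potential by roughly 35 mV.

One possible confound is that the added KCl also raises osmolality. About 11 mM extra salt contributes roughly 20 mOsm/kg to a medium near 300, an increase of around 7%. To change the interpretation, that would have to displace a cytoskeletal scaffold by micrometres over two days. Even uncompensated shrinkage would alter linear dimensions by only about 2%, or roughly 0.2 µm over a 10 µm gap, and KCl entry and volume regulation should reduce it further. An equimolar NaCl group would document this, but osmolality is unlikely to explain the shift.

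A second consideration is that altered ankyrin-G staining could move the measured boundaries. Setting them at 40% of each profile's maximum cancels uniform brightness changes, and recording length alongside position distinguishes true relocation from loss of the proximal end.

At the assumed rate, the KCl group should lie about 0.25 µm farther out at 3 hours. That is near optical resolution and far below the usual cell-to-cell spread of several micrometres, so the groups should look essentially alike. At 48 hours, KCl-treated segments should lie about 4 µm farther from the axon origin than time-matched untreated ones, with little length change if the whole segment moves. Individual cells will overlap, but the shift should be visible in the means of the three preparations.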